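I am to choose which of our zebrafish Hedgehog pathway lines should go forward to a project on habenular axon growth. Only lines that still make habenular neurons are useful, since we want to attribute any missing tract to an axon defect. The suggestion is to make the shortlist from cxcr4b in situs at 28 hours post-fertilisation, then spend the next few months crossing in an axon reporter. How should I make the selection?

Most people would start by keeping every line with a stained patch on both sides of the epithalamic midline. That could leave me searching for axons from neurons that are not there. Such patches remain at 28 hours in smo b641, and they are probably projection neurons of the pineal. Even a wild type offers only a few left-sided habenular cells at that point, if any. In smo hi229, habenular cxcr4b is missing from nearly all embryos by 36 hours. I am reasoning across alleles here, but I have no grounds for trusting the early picture in our other lines.

So the shortlist needs 36-hour embryos. I will read the lateral habenular domains apart from the pineal and note partial reductions as well as absence. Siblings at the same developmental stage will guard against mistaking delay for loss, and eye signal will tell me that the probe worked.

Every candidate then gets brn3a at 48 hours, however good its cxcr4b looks. I will begin reporter crosses only for lines in which that stain shows habenular neurons.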